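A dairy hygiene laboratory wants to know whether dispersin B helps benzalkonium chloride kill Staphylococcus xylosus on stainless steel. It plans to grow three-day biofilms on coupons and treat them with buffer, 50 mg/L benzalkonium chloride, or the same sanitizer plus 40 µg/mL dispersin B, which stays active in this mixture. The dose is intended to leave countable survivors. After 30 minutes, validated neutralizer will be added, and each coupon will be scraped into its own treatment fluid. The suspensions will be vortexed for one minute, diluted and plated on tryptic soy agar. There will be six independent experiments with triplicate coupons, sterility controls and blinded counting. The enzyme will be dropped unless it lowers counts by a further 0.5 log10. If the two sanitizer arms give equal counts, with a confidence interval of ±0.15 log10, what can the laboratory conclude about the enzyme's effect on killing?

A colony grows from one viable particle, which may be a single cell or a clump containing hundreds. Equal colony counts therefore mean equal survival only if the particles in both arms hold similar numbers of living cells.

Several possible worries are already covered. Dispersin B releases cells from steel, but each coupon is scraped into its own treatment fluid, so released cells stay in the sample and cannot be mistaken for dead ones. The validated neutralizer prevents continued killing during dilution, and the enzyme is known to work in the sanitizer. Nor is imprecision the trouble, since an interval of ±0.15 log10 comfortably excludes a 0.5 log10 fall in counts.

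Now consider the form in which survivors reach the agar. Dispersin B cuts poly-N-acetylglucosamine, a polysaccharide that holds many staphylococcal biofilms together. Without the enzyme, scraping and a minute of vortexing will probably leave clumps. With it, the same number of survivors may be spread among many more particles, each forming its own colony.

Suppose, for illustration, that sanitizer alone leaves 100,000 living cells in clumps averaging ten survivors. That gives 10,000 colony-forming units. Suppose the combination leaves only 20,000, in pairs. That also gives 10,000, although survival is fivefold lower, a gain of 0.7 log10 that would have passed the laboratory's threshold. Replication and blinding cannot reveal this, because the same bias recurs on every coupon.

Would such close cancellation be a coincidence? To a degree, yes, and the enzyme may simply do little, especially if this strain's matrix is mostly protein. But breaking up the matrix is the very action expected to improve killing, so the two effects should tend to occur together. None of the three arms separates them.

The laboratory could confidently conclude that the enzyme does not usefully lower colony counts under this procedure, while its effect on killing would remain unresolved. Before using the result to drop it, they should disperse all arms equally after neutralization, for example with a dispersin B treatment shown to preserve viability, and confirm by microscopy that clump sizes match. Equal counts would then justify dropping the enzyme.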